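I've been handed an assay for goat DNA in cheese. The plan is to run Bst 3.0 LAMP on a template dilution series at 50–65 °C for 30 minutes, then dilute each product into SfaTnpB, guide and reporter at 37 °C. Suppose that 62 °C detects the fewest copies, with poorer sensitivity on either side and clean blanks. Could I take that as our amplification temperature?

Pairing a hot amplification with a less heat-tolerant readout makes me pause. When two stages have to share conditions, and the readout needs only a trace of product, the best compromise can lie outside the first stage's normal range. In one pot, these enzymes do best near 46–48 °C and give no signal at 62 °C.

That compromise arises only if the nuclease is present during amplification. Here it meets the product afterwards, at its preferred 37 °C, and never experiences the gradient. The ranking would also come from the final reporter signal, so it would already reflect how well each product is detected.

Yes, then: a peak inside the range with negative blanks would mean what it appears to mean. I'll run the scan as planned and adopt 62 °C if it wins.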